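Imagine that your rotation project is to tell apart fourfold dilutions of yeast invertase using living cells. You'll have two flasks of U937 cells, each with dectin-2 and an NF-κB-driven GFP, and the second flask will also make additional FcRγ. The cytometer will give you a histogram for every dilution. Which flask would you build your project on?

The second is tempting: it's brighter and roughly fiftyfold more sensitive. But it glows at rest, it's noisier, and it tells you little more than half as much about dose. An EC50 won't reveal that.

So titrate both, including zero, and bin the fluorescence. Add the entropies of dose and GFP, then subtract their joint entropy, each being −Σp log₂p. Maximize over dose probabilities, and you have channel capacity. Repeat at several sample sizes N, extrapolate against 1/N to zero, and keep the flask that delivers more bits.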